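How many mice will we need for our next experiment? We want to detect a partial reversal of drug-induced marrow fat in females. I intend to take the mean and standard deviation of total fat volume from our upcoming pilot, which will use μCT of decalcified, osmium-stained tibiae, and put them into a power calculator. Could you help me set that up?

A calculation using every pilot bone could give the wrong group size. Tibiae with a ruptured proximal cortex understate proximal and total fat, distorting your mean and spread and sometimes masking a strong effect. Their distal fat is not detectably reduced, so it offers no assurance.

Whatever the pilot's handling, first examine blinded proximal cross-sections for broken walls. Compare broken and intact bones within treatment, above and below the tibia-fibula junction. Then give the calculator the mean and standard deviation from intact bones, and read its answer as the number of intact tibiae required.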